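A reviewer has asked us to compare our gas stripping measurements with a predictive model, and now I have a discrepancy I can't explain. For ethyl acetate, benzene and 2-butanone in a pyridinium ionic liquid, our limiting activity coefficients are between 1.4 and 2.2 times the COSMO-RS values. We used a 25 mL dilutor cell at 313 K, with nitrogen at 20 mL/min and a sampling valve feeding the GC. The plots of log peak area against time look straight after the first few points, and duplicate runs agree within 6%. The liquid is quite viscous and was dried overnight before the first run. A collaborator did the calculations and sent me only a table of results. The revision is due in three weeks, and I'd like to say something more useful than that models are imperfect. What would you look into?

This is probably ordinary model error, since 0.3 to 0.8 in ln gamma is typical for ionic liquids. I would check three things:

1. Get your collaborator's input files and confirm the temperature, parametrization and ion convention. Separate-ion values need halving exactly once, and doing it twice would explain most of your gap.
2. Measure water by Karl Fischer, since uptake can raise these coefficients, especially benzene's. If wet, redry and repeat.
3. Verify the flow and vapour pressures, then repeat benzene at 10 mL/min. Incomplete saturation from viscosity would lower your values, so it cannot explain this gap, but flow independence will reassure the reviewer.

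If these pass, report each solute's deviation, whether the ranking holds, and whether published data for a similar liquid in ILThermo show the same bias.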